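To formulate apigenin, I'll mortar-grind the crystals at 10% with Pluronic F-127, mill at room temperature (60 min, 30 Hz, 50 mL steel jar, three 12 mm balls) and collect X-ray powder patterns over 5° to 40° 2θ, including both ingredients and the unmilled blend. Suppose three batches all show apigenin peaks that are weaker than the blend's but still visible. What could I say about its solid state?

Reading crystallinity from peak intensity works best for hard, mineral-like powders with randomly oriented grains whose size and perfection change little between samples. Your mixture only partly meets those conditions. Apigenin crystals can align in the holder, and milling can reduce that alignment and broaden the peaks. Either could lower peak heights appreciably without removing crystalline material, so compare integrated areas across several reflections, away from the strong Pluronic peaks near 19° and 23°. Your unmilled blend already accounts for dilution to 10%.

You might also wonder whether an hour of milling would destroy the lattice regardless of the polymer. That would require extensive, lasting disorder from impact alone. Apigenin is a rigid, strongly hydrogen-bonded crystal, and here it is surrounded by nine times its mass of waxy polymer, which cushions impacts and softens as the jar warms. Smaller crystallites and some defects are likelier than wholesale mechanical amorphisation, and the surviving peaks show that it has not gone to completion. Milling apigenin alone would expose it to much harsher conditions, and you don't need that comparison to describe your product.

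Provided the peak positions match the starting material, you can say that apigenin remains at least partly crystalline, in its original form, dispersed in Pluronic F-127. It is not a fully amorphous dispersion. If the integrated areas also fall, you can report reduced apparent crystallinity, consistent with some drug becoming disordered or dissolving in the polymer, without assigning an amorphous percentage or a cause.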